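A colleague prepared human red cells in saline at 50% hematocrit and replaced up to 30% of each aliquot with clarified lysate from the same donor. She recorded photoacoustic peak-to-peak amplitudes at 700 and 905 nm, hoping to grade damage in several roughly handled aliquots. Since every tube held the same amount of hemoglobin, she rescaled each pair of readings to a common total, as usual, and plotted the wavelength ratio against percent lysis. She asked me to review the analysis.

Undo the rescaling and compare each tube's apparent total hemoglobin with that of the unlysed tube. Equal hemoglobin content does not guarantee equal near-infrared amplitude. In suspensions this concentrated, the apparent total falls about 1% for each percent of cells lysed, following intact-cell hematocrit. Rescaling erases that loss, and a wavelength ratio largely cancels it.

Normalize the raw amplitudes only by incident fluence and gain, using readings taken at fixed geometry. Solve P = εHb·a + εHbO2·b at both wavelengths, with the deoxyhemoglobin and oxyhemoglobin extinction coefficients, and take T = a + b. With T0 from the unlysed tube, the lysed fraction is 1 − T/T0. Fit these estimates against the known mixtures and correct the handled aliquots with that curve, since the formula tends to run high at greater lysis.

Assay hemoglobin independently, because any discarded with the debris would mimic the effect. The supporting evidence is limited, so establish a detection limit from replicates. Expect 20% lysis to show and a few percent to be lost in scatter.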